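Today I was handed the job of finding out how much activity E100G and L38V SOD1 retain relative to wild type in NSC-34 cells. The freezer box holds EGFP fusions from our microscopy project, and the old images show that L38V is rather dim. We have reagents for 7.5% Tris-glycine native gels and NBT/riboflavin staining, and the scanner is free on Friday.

I am tempted to use those plasmids, but what else will clear the stain? These cells contain mouse SOD1, and on this gel it runs too near SOD1-EGFP for me to measure them separately. The scan would look clean because the mouse enzyme is not fluorescent. Dim L38V worries me most, since borrowed clearing divided by little fluorescence could hide a defect.

Friday will have to wait while I move the inserts into tdTomato, which gives enough separation. The green constructs can still serve for microscopy and denaturing blots.

That choice rests on qualitative evidence from a single cell line and gel system, so I will include untransfected cells and inactive G85R-tdTomato. If either clears where the fusions run, I will alter the gel percentage or running time.

Once a dilution series gives me a linear loading, I will scan and stain one gel, divide background-subtracted fusion clearing by its fluorescence, and scale to wild type. I will leave out the host band, count monomers, dimers and oligomers consistently, and record dimer fraction separately.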